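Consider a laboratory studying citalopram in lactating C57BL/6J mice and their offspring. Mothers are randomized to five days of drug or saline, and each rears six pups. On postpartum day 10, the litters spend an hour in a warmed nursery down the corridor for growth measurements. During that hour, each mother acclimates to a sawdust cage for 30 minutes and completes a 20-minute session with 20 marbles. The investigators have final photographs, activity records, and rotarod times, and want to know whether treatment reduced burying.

Before comparing counts from mothers, establish where the pups were. A dam tested beside her litter buries almost nothing, whichever cage is used, and a drug cannot measurably lower a count already near zero. Here the litters were down the corridor throughout the session. That source of suppression is absent, and an ordinary two-group comparison is appropriate.

First, code the photographs so that the scorer does not know the treatments. Count a marble as buried when at least two-thirds of it is covered. Each mother contributes one number between zero and 20, since marbles within a cage are not independent observations.

Second, plot all the counts and calculate each group's mean and standard deviation. Look at the saline group, as in any experiment, to confirm that the assay produced a reasonable amount of burying.

Third, subtract the drug mean from the saline mean. The standard error of this difference is √(s₁²/n₁ + s₂²/n₂), where s and n are each group's standard deviation and size. Use Welch's t procedure to obtain a test and a 95% confidence interval. A permutation test is a useful check when samples are small and skewed.

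Fourth, compare activity and rotarod performance between the same groups. Saline mothers are the proper reference because they share the treated animals' reproductive state. If movement is impaired, sedation may explain some of the reduction.

Finally, interpret the interval in the usual way. An interval entirely above zero supports reduced burying, a narrow one around zero argues against a substantial effect, and a wide one spanning zero leaves the question open. State in the report that burying was measured during pup separation. No additional groups are needed to answer the investigators' question, although the result alone does not establish a change in baseline anxiety or a benefit in postpartum depression.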